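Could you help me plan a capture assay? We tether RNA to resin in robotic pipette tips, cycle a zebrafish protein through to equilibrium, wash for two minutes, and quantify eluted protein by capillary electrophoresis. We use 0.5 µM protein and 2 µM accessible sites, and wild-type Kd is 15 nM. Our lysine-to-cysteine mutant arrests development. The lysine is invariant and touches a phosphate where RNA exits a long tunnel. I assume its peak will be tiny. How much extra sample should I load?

Load the same amount for both. I would expect the mutant peak to be about as large as wild type, or a little smaller. Predicting from conservation and developmental arrest could underestimate it severalfold.

1. Count what remains in the structure. One phosphate contact at the exit is a small part of a long tunnel, and the others can probably hold the RNA. Lower your expectation if the lysine is actually buried, recognizes a base or supports several contacts. Confirm that the mutant is folded.

2. Compare your concentrations with Kd. With total protein P, sites R and S = P + R + Kd, the captured fraction is [S − sqrt(S² − 4PR)]/(2P). Your conditions give 99% for wild type, 91% for a tenfold weaker mutant and 54% for a hundredfold weaker one. Together with the intact contacts, this is the main reason to expect a large peak.

3. Treat the wash separately. If nothing rebinds, retention is exp(−koff × t), where koff is the dissociation rate and t is your 120 seconds. Supposing a rate of 0.001 per second, you would keep 89%. Twice that rate keeps 79%, and ten times keeps 30%. You need a large acceleration to lose most of the peak, and moderate salt alone is no reason to assume one.

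4. Divide each eluate peak by its input. Comparable ratios show continued binding, although the affinities could still differ.

5. Check independently, because support for this forecast is thin and laboratories have had differing outcomes. Titrate protein against trace RNA in a gel shift, spanning concentrations below and above Kd, or obtain rates by biolayer interferometry.

6. If binding holds up, ask whether the lysine contacts a partner protein, which could explain the arrest. Make the serine mutant too, since the new cysteine could form misleading disulfides.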